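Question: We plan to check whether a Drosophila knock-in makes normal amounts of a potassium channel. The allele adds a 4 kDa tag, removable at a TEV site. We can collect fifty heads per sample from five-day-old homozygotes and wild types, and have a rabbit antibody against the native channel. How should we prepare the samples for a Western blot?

Best answer: You are comparing two different molecules through one signal. That measures amount only if both are detected equally well, and any difference in detection will pass for biology.

On the receptor GluA2, a similarly small tag smears the band and makes normal abundance look reduced, for unknown reasons. The evidence covers just that protein, but your channel could give a false deficit too, and you might discard a good line.

So judge abundance with the tag off. Lyse without SDS, heat or cysteine-alkylating inhibitors, and split every lysate, wild type included, into TEV and mock aliquots. Digest until the tag signal disappears and one band runs near the wild-type position. Then denature, blot all four conditions together, and check that protease leaves the wild-type signal unchanged. Report the knock-in to wild-type ratio from the cleaved lanes.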